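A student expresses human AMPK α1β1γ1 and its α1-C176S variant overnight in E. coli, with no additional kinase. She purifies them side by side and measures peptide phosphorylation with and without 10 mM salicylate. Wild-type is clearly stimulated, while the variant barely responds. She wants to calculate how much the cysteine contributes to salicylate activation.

Begin with what each tube contains. Let f be the fraction of complexes phosphorylated on β1-Ser108, which stabilises the salicylate pocket. If P and U are the specific activities of phosphorylated and unphosphorylated complexes with drug, then

v = fP + (1 − f)U.

Wild-type autophosphorylates during expression, making f somewhat over one half. For C176S, expect f near zero. Even if the substitution changed neither P nor U, subtraction would give

v(wild-type) − v(C176S) = f(wild-type) × (P − U).

The gap therefore cannot be assigned to a direct role for the cysteine until f is equal in both tubes.

First blot for pSer108, pThr172 and both total subunits, because evidence for this mutant's behaviour is limited and wild-type occupancy may vary between cultures. Then incubate both proteins with CaMKK2 and MgATP until both sites plateau, preferably confirming occupancy by mass spectrometry. Repeat the salicylate assay on this matched material.

The mutant should prove activatable. Left untreated, it supplies the f ≈ 0 state without any phosphatase.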